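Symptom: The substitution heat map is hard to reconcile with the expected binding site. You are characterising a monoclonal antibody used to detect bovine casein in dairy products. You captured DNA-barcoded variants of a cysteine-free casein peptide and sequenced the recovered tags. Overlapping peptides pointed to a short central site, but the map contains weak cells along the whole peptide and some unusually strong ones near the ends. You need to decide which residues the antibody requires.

Likely cause: Check first whether many of the outlying weak cells belong to the cysteine row. A single introduced cysteine tends to reduce capture regardless of its distance from the epitope, so do not expect stronger binding through dimers. Other changes in the flanks can raise or lower the signal considerably, with no dependable pattern by amino acid. Reading each altered cell as a contact makes the site look too long.

Remedy:

1. Establish the boundaries independently. Trim the region shared by the binding peptides from each end, padding the opposite end with alanine, glycine, serine and threonine to preserve length.
2. Make sure you have all 19 substitutions per position in triplicate, together with wild type, buffer-only controls and plenty of nonbinders.
3. Express counts as reads per million. Bin peptides by buffer-only abundance and subtract each one's control mean. Compute Z = (value − bin mean) / bin standard deviation, using the 95% highest-density interval of each bin.
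4. Sort the flanking variants by incoming amino acid and compare them with the wild-type range. Divide each cysteine variant's Z by wild-type Z and take the median to estimate the penalty. Use the spread of the remaining variants to judge the effect of context. This is the step most likely to explain your map.
5. Accept a residue as required only if most changes remove binding. With a strong parent, a workable cutoff is mean Z below 5 for at least 12 of the 19. A weak cysteine cell is never sufficient.
6. Check these residues against the trimmed boundaries, and confirm important affinity conclusions by surface plasmon resonance.

Scope: The cysteine expectation comes from a small evidence base, and a disulfide mechanism is unproven. It is not established under reducing conditions, with cysteine-containing parents, in folded proteins or on other platforms. Peptide assays also usually miss conformational epitopes.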